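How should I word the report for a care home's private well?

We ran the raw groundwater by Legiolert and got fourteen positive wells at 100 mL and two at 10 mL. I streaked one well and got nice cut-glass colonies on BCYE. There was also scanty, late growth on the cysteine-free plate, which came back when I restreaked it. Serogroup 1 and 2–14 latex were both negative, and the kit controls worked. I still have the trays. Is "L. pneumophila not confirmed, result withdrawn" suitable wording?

Best answer: Please keep the result open and write "presumptive L. pneumophila, identification pending." Your two tests feel like independent grounds for rejection, but some environmental L. pneumophila both manage thin growth without cysteine and miss both latex reagents. Your restreak argues against nutrient carryover without telling you the species. Withdrawing now could dismiss real contamination in a care home.

Go back to the tray, since you need no further plating. Take 1 mL from the positive well and centrifuge it for two minutes at 13,000 × g. Resuspend the pellet in 200 µL of water, give it ten minutes at 95°C, and use 1 µL in a 10 µL mip qPCR.

You can instead run MALDI-MS in duplicate on one of your colonies or on a washed, extracted pellet. It also helps with conflicting results. At least one score must exceed 2.00, and "no identification" leaves the question unanswered.

If either method finds L. pneumophila, report it as confirmed and describe the unusual reactions. If mip is positive and the serogroup 1 marker srkA is negative, add "non-serogroup 1." Should your prescribed method demand cysteine dependence, show that result beside the identification. For a count above the home's action level, try to get agreement from both methods.

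If that well fails, work through the others, especially the two at 10 mL, where competitors may interfere less. Only when those also fail should you call a false positive, preferably with MALDI-MS naming a culprit such as Stenotrophomonas maltophilia. Check any latex-positive wells as well, because false serogroup 1 reactions occur.

How widespread these strains are is unknown, and your plates alone cannot prove you have one. If you cannot get either test done, the result stays presumptive. Remember also that qPCR detects DNA and does not itself demonstrate living cells.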